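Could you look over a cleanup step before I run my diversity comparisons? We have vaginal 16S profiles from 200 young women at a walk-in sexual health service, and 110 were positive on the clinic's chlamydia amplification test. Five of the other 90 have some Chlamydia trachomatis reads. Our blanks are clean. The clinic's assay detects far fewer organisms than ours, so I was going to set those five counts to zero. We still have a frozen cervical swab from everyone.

Keep those counts, because these women may well be infected. Even an excellent assay misses organisms that its swab never collected. At your prevalence, 95% clinical sensitivity leaves about 6% of negatives infected, or roughly five women.

Extract the frozen swabs separately and run chlamydia-specific qPCR in replicate. I expect most to confirm, but the evidence is thin, so include blanks and women with neither reads nor a positive test. Provided those controls stay essentially negative, move confirmed women into the infected group. Then repeat your comparisons under the original labels as a sensitivity analysis.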